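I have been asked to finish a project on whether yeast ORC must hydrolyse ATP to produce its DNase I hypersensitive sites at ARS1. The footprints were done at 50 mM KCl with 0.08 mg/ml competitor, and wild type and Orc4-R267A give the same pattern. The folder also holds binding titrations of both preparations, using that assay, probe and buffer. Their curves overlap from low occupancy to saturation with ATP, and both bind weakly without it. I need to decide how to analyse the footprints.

My first question is whether the mutant occupies the origin properly here. It can fail to do so in stringent gel shifts, around 150 mM KCl and 0.3 mg/ml competitor, where ATP strengthens wild-type binding severalfold and does nothing for R267A. Under those conditions I could mistake poor binding for a need for hydrolysis, and I would use wild type with ATPγS instead.

The titrations answer that question. These preparations bind equally and respond to ATP in the very assay I am interpreting. Because the agreement extends below saturation, excess protein is not hiding a weak complex. I can treat R267A as an ordinary hydrolysis mutant for this job.

I will subtract background, normalise each hypersensitive band to a reference band outside the footprint, and compare the proteins at matched concentrations. If the numbers bear out the matching patterns, I will write that these sites form without ORC hydrolysing ATP under our conditions. I will put the salt and competitor concentrations in the legend and finish the figure with the existing data.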